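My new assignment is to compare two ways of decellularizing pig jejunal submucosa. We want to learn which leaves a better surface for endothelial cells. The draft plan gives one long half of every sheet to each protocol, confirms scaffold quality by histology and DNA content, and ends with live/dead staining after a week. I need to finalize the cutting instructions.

Jejunal submucosa contains neighboring smooth and wrinkled regions that can support endothelium very differently despite similar histology and residual DNA. Long halves could give one protocol all the smooth tissue, an advantage of tens of viability points that could reverse my ranking. I will therefore separate the regions by eye and randomly divide each between the protocols in every pig. Then I will average the day-7 protocol differences across pigs, region by region. Since the evidence is narrow, I will measure our own smooth-versus-wrinkled gap under each protocol.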